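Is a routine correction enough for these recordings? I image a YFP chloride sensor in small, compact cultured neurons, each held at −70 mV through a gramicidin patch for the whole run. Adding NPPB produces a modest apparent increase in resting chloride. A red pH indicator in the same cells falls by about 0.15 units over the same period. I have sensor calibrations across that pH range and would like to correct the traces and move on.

Yes, go ahead. A blocker can cause real chloride loading when it depolarizes a neuron and increases influx through the routes left open. That requires a membrane potential that is free to move. Your compact cells stayed at −70 mV throughout, so there is no reason to run extra experiments on that mechanism. You have also measured acidification, which quenches YFP and mimics a chloride increase. Convert each time point using the calibration for its measured pH, and report the corrected chloride alongside the pH trace and holding potential.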